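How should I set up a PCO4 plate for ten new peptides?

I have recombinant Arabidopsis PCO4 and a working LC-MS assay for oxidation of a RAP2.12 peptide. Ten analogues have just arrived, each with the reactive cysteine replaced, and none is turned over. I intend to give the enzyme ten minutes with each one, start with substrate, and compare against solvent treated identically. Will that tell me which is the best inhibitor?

It could make you discard the best one. PCO4 left with an unreactive substrate mimic can subsequently run several times faster than its control, even when that mimic is an inhibitor. The proposed cause, still unproven, is an active conformation that persists after substrate displaces the mimic. Solvent alone does not trigger this, so identical timing will not rescue the comparison.

**Base your ranking on wells where analogue and substrate arrive together.**

1. At pH 8, make mix A with 0.2 µM PCO4, 40 µM Fe(II) and 2 mM ascorbate. Make mix B with 40 µM substrate and 10 mM TCEP.
2. For the main screen, include 400 µM analogue in B.
3. For a separate preincubation test, include it in A instead.
4. Give each layout its own solvent wells and unrelated-peptide wells.
5. Keep A and B apart for six minutes at 25 °C, then mix equal volumes.
6. Stop aliquots in formic acid at 0, 0.5, 1, 1.5, 2 and 5 minutes. Pick the linear stretch for each condition, as faster wells run short of substrate earlier.
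7. Work out R = analogue rate / solvent rate within each layout.

Shortlist analogues whose R in the main screen is below one by more than the scatter of your controls, then titrate them using that same order of addition. Don't be surprised by weak inhibition. Some enhancement can survive simultaneous addition, so an R of about one doesn't prove that a peptide fails to bind.

The second layout tells you about mechanism. A larger R there points to priming, and a smaller one to slow inhibition. Even unrelated peptides can lift the rate by up to about half, so measure any boost against them. Check absolute rates against freshly diluted PCO4 as well, since a peptide that merely preserves activity during the wait also gives a high ratio.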